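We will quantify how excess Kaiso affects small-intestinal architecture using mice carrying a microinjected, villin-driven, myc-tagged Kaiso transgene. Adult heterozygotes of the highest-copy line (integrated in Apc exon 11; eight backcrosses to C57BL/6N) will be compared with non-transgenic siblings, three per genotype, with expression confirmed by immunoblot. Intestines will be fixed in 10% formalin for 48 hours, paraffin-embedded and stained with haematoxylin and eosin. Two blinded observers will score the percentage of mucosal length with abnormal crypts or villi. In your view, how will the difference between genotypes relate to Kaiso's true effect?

The difference between genotypes will probably overstate Kaiso's effect, and it could be substantial even if Kaiso did nothing. This line cannot separate excess Kaiso from damage to Apc.

Any microinjected transgene raises the question of whether its landing site contributes to the phenotype. Usually that would require an unlucky insertion into a gene that affects the tissue under study and matters when only one copy is lost. Here those conditions are met. A multicopy array in exon 11 will almost certainly truncate or inactivate that Apc allele, upstream of the regions needed to promote β-catenin destruction. Mice with one such allele typically lose the remaining copy in scattered intestinal cells and develop dysplastic crypts and adenomas, especially in the small intestine on a C57BL/6 background. Your observers would score those lesions as abnormal mucosa.

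Every transgenic animal carries the disrupted allele, and none of the control siblings does. Eight backcrosses remove unlinked variation but cannot separate the transgene from its own insertion site. The immunoblot confirms expression, and blinding protects the scoring, but neither identifies the cause of the lesions. More mice would only measure the combined effect more precisely. Kaiso can also modulate Wnt signalling, so the two changes may interact, and you could not simply subtract an expected Apc contribution.

I would make the comparison in at least two independent lines with mapped insertions away from relevant genes, or use a targeted insertion at a neutral locus such as Rosa26. Similar changes across lines, ideally increasing with Kaiso expression, would support a Kaiso effect. If you keep this line, add age-matched mice with a comparable Apc truncation and no transgene, and score adenomas separately from diffuse crypt and villus changes. That comparison would address what Kaiso adds in an Apc-mutant intestine, while its effect on otherwise normal intestine would still require the other lines.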